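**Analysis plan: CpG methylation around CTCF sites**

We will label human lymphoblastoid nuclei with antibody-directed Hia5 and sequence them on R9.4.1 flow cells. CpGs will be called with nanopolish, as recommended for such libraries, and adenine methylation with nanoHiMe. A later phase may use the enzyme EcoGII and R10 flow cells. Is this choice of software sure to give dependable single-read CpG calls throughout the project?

**First phase.** The choice is well supported. On R9.4.1 reads of amplified DNA labelled in vitro with Hia5, nanopolish and nanoHiMe lose little accuracy, whereas the added 6mA brings Megalodon's all-context CpG calls close to chance. Nanopolish therefore needs no 6mA-aware replacement. We will score log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, leave intermediate values uncalled, and expect accuracy slightly below that of unlabelled DNA. Adenine methylation will be reported in 50-bp windows.

**Later phase.** That tolerance cannot be assumed for another enzyme, labelling density or pore chemistry. Before any such change, we will prepare amplicons treated with M.SssI, the labelling enzyme, both or neither, giving known CpG states with and without 6mA. We will sequence them on the intended chemistry and measure single-read accuracy with a compatible caller, such as Dorado for R10.

**Decision.** The first phase will proceed with nanopolish. We will adopt a new combination only if it calls CpGs about as well with the label as without it.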